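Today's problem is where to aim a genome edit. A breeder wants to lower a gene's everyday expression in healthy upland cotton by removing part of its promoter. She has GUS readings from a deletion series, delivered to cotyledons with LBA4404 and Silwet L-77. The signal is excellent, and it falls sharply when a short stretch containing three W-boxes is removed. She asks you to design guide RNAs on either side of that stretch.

First ask whether that stretch matters in an uninfected plant. W-boxes respond to wounding and defense signals, and both her strain and her surfactant intensify that response. Her edit might leave everyday expression untouched.

LBA4404 is where you start when signal is scarce, offering something like ten times GV3101's output and four times EHA105's. But she has signal to spare. Have her repeat the comparison in EHA105 with 0.01% Tween 20. Evidence here is sparse, so verify that the wound marker GhWRKY40 falls. If the deletion's effect holds up, design the guides.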